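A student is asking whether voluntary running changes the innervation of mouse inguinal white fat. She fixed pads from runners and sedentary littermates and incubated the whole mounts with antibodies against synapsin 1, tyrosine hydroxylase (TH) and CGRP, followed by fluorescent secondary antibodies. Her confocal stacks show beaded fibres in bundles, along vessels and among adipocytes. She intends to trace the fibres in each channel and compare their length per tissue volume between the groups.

**Question 1. When does a synapsin-based label give a misleading picture of this depot, and does that apply here?**

The difficulty arises when a reporter is delivered by systemic AAV9 under the hSyn1 promoter fragment. That vector can leave TH-positive and CGRP-positive axons unlabelled, and anti-GFP does not rescue them. One would then choose EF1α, which covers both classes with less background than CAG. Laboratories report mixed experiences, so viral coverage should be checked against immunostaining.

This student, however, detects the tissue's own proteins with antibodies. Her signal depends on neither a capsid nor a promoter fragment, and most nerves in the depot do contain synapsin 1. She can proceed as planned.

**Question 2. How should she make the comparison?**

1. She should sample the same anatomical regions in every pad, using the lymph node as a landmark.
2. She should inspect controls lacking primary antibody for autofluorescence and nonspecific binding.
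3. She should confirm that staining extends through the depth to be analysed, and keep imaging settings constant.
4. Working blind to group, she should trace each channel by a fixed rule, including a rule for joining the beads along a fibre.
5. She should divide traced length by imaged volume, keeping bundles, vessels and parenchyma separate.
6. She should average the fields from each mouse and compare groups using animals as replicates.

**Question 3. What can she conclude from a difference?**

She can report a change in the density of fibres positive for each marker. She should describe TH-positive fibres by that name, since some sensory neurons supplying fat also express TH. She should also record pad size and adipocyte size, because shrinking fat cells can pack the same nerves into less space. These are the ordinary cautions for immunostaining, and none calls for a viral reporter or a repeat of the labelling.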